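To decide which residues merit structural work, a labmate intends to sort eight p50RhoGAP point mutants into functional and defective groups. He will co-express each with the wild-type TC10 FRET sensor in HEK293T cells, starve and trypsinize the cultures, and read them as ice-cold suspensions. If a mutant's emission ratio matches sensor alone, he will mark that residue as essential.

This plan could make every residue look essential. Such HEK293T suspensions put the TC10 sensor at baseline, where even intact p50RhoGAP couldn't lower it. Fixed, attached monolayers read almost fully active, and p50RhoGAP does reduce their signal.

He should use poly-L-lysine-coated plates, skip starvation and fix in place 48 hours after transfection with 1.0% formaldehyde in PBS for 15 minutes. After two PBS washes, he should read immediately. I recommend choosing residues from those acceptor/donor ratios, judging each mutant against sensor alone and unmutated p50RhoGAP.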